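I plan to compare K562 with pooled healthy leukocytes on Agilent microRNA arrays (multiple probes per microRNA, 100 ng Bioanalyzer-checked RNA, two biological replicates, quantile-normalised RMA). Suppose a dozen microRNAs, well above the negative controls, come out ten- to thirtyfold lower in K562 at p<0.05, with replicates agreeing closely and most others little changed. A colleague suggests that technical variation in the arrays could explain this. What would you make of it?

Let's follow one of these microRNAs from cell to number and see where we could lose 90 to 97 percent of it in K562 alone.

At extraction, it could wash through a column or stay in the supernatant, and a good Bioanalyzer ribosomal profile wouldn't reveal that. But wholesale loss would affect most microRNAs, and sequence-selective loss is mainly a concern with very small inputs. If we extract both materials alike, from ample cells, neither is likely.

Next we dephosphorylate it, ligate on a dye and hybridise it. Some molecules stay unlabelled or wash away, but these efficiencies depend mostly on sequence, so they largely cancel when we compare the same microRNA between samples. A surface blemish is unlikely to hit its scattered probes on both replicate arrays. Ordinary noise at good signal is roughly tens of percent, occasionally twofold, whereas we need three to five log2 units.

Finally, quantile normalisation could conceal a global difference in microRNA content and shift the ratios somewhat. It would hardly push a dozen well-detected species down tenfold while leaving their neighbours in place. Signals near background would blur the exact ratios, usually by compressing them.

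So we should read these as real differences in relative abundance, with array variation a very unlikely explanation. RT-qPCR on a few would refine their sizes. We can say they are much lower in K562 than in pooled leukocytes, although comparing one cultured line with mixed mature cells doesn't tell us whether leukaemia or lineage is responsible.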